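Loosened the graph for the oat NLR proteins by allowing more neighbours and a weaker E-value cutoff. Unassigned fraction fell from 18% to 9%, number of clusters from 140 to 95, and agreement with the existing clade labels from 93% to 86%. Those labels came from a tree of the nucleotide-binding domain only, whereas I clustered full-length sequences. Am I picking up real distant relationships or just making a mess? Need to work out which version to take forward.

I'd take the stricter version forward for now. The looser one probably adds some real relatives, but also merges clades through shared LRRs or integrated domains. Agreement alone can't decide, because extra neighbours both bring in harder sequences and add links between established clusters.

1. Score shared, gained and lost proteins separately. If agreement falls among those assigned in both runs, the original groups have deteriorated, even if the newcomers are mostly right.
2. Inspect the alignments bridging merged clusters. Links spanning NB-ARC are credible, whereas those confined to LRRs are suspect.
3. Recluster NB-ARC domains alone with both settings, for a fair comparison with the labels.

Accept merges that survive this and form supported clades in the tree. Otherwise, keep the strict clusters and add leftovers using their NB-ARC HMMs, checking for truncated gene models first. If the newcomers score well, you could also freeze the strict assignments and cluster one central representative of each group with the leftovers, raising the neighbour count in stages. The benefit may depend on your algorithm, so recheck agreement each time.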